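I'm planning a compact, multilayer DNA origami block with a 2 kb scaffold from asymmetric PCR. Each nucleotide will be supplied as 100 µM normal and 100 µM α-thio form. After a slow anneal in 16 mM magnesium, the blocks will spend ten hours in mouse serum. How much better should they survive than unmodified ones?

You have picked a strong treatment with no milder one beside it. Benefits often reverse once side effects catch up. In plasma preparation, moderate centrifugation removes platelets that inflate a lipid reading, whereas prolonged hard spinning nudges it back up, perhaps through red cell leakage.

Your counterpart to spin strength is the 50% thio share. I suspect that it will disrupt assembly, so you could see little gain and wrongly dismiss the chemistry.

Small wireframes survive best at 15–20%, with about twice the unmodified fraction intact at ten hours. Their folding deteriorates at 35% and is poor at 50%, despite workable PCR and regardless of extra staples. Packed blocks may differ, so I can't promise a figure. Make 20% your lead candidate, add 0, 10, 15 and 35%, and compare microscopy and survival in one serum lot.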